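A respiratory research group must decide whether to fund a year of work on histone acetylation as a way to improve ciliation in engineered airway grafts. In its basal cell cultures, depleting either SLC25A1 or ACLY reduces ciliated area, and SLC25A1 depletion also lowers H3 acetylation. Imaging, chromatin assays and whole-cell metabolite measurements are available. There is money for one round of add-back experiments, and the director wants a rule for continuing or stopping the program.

The rule follows from how the measurements arise. SLC25A1 exports citrate from mitochondria, and ACLY cleaves it to provide acetyl-CoA. ACSS2 makes the same molecule from acetate. Lysis merges these supplies, whereas fate probably depends on the supply available to lineage genes.

A rule of "stop if raising acetyl-CoA fails to restore cilia" is thus valid only if the sources are interchangeable. In export-deficient airway cells, expect ACSS2 to raise the total and, with acetate, to make ciliation worse. That rule could cancel a sound program. Base the decision on the interrupted route instead.

1. Replace the missing citrate. Basal cells have very little SLC13A5 to admit it, so express that transporter in SLC25A1-depleted cells and grow them with and without citrate. Verify that intracellular citrate goes up. This is the deciding comparison, and partial recovery is a realistic success.

2. Establish that export matters. Re-express normal SLC25A1 and transport-dead R282H at comparable protein levels. Recovery with only the normal carrier implicates transport.

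3. Ask about substitution separately. Vary ACSS2 and acetate independently in depleted and control cells, so that damage from the bypass is visible.

4. Account for background acetate. Medium containing around 2 mM may already be saturating, making an unsupplemented well a misleading baseline.

5. Measure what the program hopes to change. Assay FOXJ1 promoter accessibility and H3K27 acetylation about two days after airlift. At about three weeks, quantify ciliated area, FOXJ1 mRNA and goblet cells, the last to reveal any general failure to differentiate.

Continue if citrate and the working carrier improve both chromatin and ciliation, even if acetate fails. Together with the ACLY phenotype, that pattern supports reliance on citrate-derived acetyl-CoA. Reconsider if citrate accumulates without improving either, and treat failed uptake as inconclusive. The funding case should present distinct pools as a hypothesis, because excess ACSS2 could also explain the worsening.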